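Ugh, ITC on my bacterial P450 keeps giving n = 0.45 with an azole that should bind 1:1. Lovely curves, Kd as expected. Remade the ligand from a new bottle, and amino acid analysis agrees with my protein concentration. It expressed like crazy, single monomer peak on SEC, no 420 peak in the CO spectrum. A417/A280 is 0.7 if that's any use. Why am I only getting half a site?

My bet is that about half your protein has no heme. An A417/A280 of 0.7 is low, since many fully loaded bacterial P450s give roughly 1.3 to 1.8, depending on aromatic content. Very strong expression easily outruns the heme supply in E. coli. Amino acid analysis counts all the protein, but only the heme-containing fraction binds the azole tightly, so n falls while Kd stays right. Apoprotein can run as the same monomer on SEC, and it's invisible in the CO spectrum, because even P420 needs heme.

You can check this today. Measure P450 by reduced CO difference, using 91 per mM per cm for A450 minus A490, or measure heme by pyridine hemochrome. Divide by your amino acid analysis concentration. If you get about 0.45, refit the existing titrations with the heme-based concentration, and n should come out near 1. Kd and enthalpy should barely change because they rest mainly on the syringe concentration, so your data are usable if you report the correction.

For the next prep, add 0.5 to 1 mM 5-aminolevulinic acid and about 0.1 mM iron salt at induction, drop IPTG to around 0.1 mM, and express at 18 to 22 °C. You may get less protein, but more of it should be loaded. If loading stays low, try incubating the clarified lysate with 0.02 mg hemin per mg total protein for 16 hours at 4 °C, then spin and purify. CYP152 apoprotein takes up heme this way, but other P450s may not, so compare small treated and untreated portions first. Ion exchange or hydrophobic interaction chromatography sometimes separates the two forms, so pool fractions by A417/A280.

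To rescue this batch, try slowly adding about one equivalent of fresh hemin per empty site to a small aliquot, then desalting. Reconstitution is hit or miss with P450s, so judge either hemin treatment by a larger 450 nm CO peak, since nonspecifically bound heme also adds Soret absorbance.

If heme occupancy turns out to be nearly complete, titrate the azole optically with protein well above Kd. A breakpoint at one equivalent points to an ITC loading problem, such as dilution by buffer left in the cell.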